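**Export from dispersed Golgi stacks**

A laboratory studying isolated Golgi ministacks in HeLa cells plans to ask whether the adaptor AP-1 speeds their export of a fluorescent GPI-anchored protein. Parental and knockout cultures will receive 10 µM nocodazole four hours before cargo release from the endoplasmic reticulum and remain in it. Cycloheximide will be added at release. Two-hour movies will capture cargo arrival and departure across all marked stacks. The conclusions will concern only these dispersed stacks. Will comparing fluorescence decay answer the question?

Yes. Decay curves understate AP-1's role when microtubules are present. In intact HeLa cells, its knockout scarcely affects GPI-anchored cargo exit, whereas without microtubules exit takes about 1.5 to 2 times as long as in controls.

Here, nocodazole will already have removed the microtubules from every culture, and the question concerns that very state. Whatever explains the contrast with intact cells, it cannot hide the effect being sought. Proceed as planned: sum the cargo signal over all stacks, measure the half-time of decline from its peak, and report the knockout-to-parental ratio for dispersed stacks.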